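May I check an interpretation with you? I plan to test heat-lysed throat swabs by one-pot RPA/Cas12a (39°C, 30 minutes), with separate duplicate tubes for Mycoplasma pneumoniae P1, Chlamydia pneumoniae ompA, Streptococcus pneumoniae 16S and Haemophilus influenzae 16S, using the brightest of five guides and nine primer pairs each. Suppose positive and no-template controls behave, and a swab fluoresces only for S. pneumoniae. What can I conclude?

Cas12a fluoresces through reporter cleavage whenever the primers amplify something that the guide matches, so specificity depends on the target sequence being unique. Choosing the brightest combination doesn't select for that. Would anything else in a throat match? Here it very likely would. Pneumococcal 16S is about 99% or more identical to that of Streptococcus mitis and S. oralis, which live in almost everyone's mouth and throat. Your target stretch may be identical, and both RPA and Cas12a can tolerate an isolated mismatch. Your controls don't test this.

So I'd conclude that the swab probably contains mitis-group streptococcal DNA, quite possibly normal flora, and that the other three targets weren't detected. I wouldn't call it pneumococcus.

I'd check the lysate by lytA and piaB qPCR, redesign that tube around one of those genes, and challenge it with S. mitis, S. oralis and S. pseudopneumoniae DNA. Even confirmed pneumococcus in a throat can be carriage, so diagnosing infection would still need clinical evidence.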